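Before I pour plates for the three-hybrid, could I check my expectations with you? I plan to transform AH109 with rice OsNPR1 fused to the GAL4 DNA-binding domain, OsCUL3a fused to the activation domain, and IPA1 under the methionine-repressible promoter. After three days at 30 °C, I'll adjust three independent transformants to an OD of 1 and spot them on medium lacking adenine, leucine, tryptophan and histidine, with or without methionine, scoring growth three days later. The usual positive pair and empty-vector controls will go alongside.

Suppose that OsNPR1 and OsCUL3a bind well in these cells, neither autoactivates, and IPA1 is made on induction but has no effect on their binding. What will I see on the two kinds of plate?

I'll start with what leaving out methionine does besides inducing IPA1. It makes the cells synthesise their own, which would be fatal to a methionine auxotroph and would look just like a disrupted interaction. AH109 can make methionine, though, so I expect at most a modest slowing. Making a third protein also costs something, and IPA1 is a transcription factor that could have effects of its own. To mimic disruption, these costs would have to hold back a dense spot for three days. A few microlitres at an OD of 1 contain roughly 50,000 to 100,000 cells, which need only about seven to ten doublings to form an obvious patch. Even at a sluggish five hours per doubling, there is time for fourteen. Nothing here suggests toxicity severe enough to prevent that.

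Next I wonder about the methionine-containing plate. Repression of this promoter is leaky, so some IPA1 may be present there too, but that cannot matter if IPA1 leaves the binding alone. The other omissions do their intended jobs: leucine and tryptophan select for the plasmids, while adenine and histidine select for the reporters. Nutrients carried over in the drop could support a few divisions and a faint haze, but hardly a thick patch, and the empty-vector spots will show that baseline.

So I expect good growth of all three transformants on both kinds of plate, with similar white to cream spots, perhaps slightly thinner without methionine. The positive pair should grow on both, and the empty-vector negatives should show no real growth on either. I would not read a slight difference in spot density as an effect of IPA1 on binding. When you pour, check that the dropout mix for the induction plates actually lacks methionine, since the standard quadruple dropout contains it, and use about 1 mM for the repressing plates.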